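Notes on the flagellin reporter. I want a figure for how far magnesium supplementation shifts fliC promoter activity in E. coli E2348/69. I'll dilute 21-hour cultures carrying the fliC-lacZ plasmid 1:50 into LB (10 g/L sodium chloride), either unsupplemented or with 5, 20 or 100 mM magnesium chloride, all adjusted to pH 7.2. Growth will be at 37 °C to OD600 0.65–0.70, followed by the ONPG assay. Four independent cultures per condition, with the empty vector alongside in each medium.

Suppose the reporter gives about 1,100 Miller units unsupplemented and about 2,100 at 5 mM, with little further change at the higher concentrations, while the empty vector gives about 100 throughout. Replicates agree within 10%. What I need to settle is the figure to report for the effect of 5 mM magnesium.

Let's start by taking off the signal that isn't from our promoter. The empty vector gives 100 units in every medium, so we have 1,000 units without supplement and 2,000 at 5 mM. That is a ratio of 2.0, against about 1.9 before correction.

Could we be crediting magnesium with an effect of chloride? Our 10 g/L sodium chloride already supplies about 171 mM, and 5 mM magnesium chloride adds 10 mM, or roughly 6%. Osmolarity rises by only a few percent too. The promoter would have to double its output over that small step and then barely respond to another 190 mM chloride. That is implausible, whereas a saturating response to magnesium fits well, since LB contains little of it.

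We might also wonder about carryover, because β-galactosidase uses magnesium. Standard Z buffer already supplies about 1 mM, enough to activate the enzyme nearly fully, so a little more from the culture should not double its activity. Harvesting at matched density and adjusting the pH also make the cultures fairly comparable.

So we report that 5 mM magnesium chloride increases fliC-lacZ activity about 2.0-fold, a 100% increase, from roughly 1,000 to 2,000 background-corrected Miller units in mid-exponential LB cultures. We attach the uncertainty calculated from the four cultures and note that higher concentrations add little.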